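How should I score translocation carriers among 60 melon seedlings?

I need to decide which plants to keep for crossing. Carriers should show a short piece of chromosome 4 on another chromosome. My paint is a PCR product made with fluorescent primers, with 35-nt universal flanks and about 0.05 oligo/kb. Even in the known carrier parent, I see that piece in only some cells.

The usual first move is to count more cells or add two fluorescent secondary oligos, but faint segments could still leave carriers misclassified. Your two probe strands present four flank sequences, and two secondaries reach only half.

Before scoring, denature the PCR product together with four secondaries, comprising both flanks and both reverse complements, each bearing your primer dye at both ends. Hybridize overnight at 37°C. Despite possible pairing between secondaries, expect brighter painting than with two. This needs validation in melon, so confirm consistent detection in the carrier parent before trusting negatives.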